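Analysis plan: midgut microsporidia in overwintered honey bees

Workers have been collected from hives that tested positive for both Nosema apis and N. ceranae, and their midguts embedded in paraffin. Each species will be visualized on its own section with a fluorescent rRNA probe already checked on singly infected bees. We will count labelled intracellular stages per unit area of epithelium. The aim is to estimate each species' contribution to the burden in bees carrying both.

The denominator will be G, the density labelled by a probe covering both species on the intervening section from every bee. Species probes that perform well in single infections may still miss parasites in mixed ones, and dividing by their sum would conceal this while favouring the more sensitive probe.

With species densities A and C, we will report A/G, C/G and an unassigned fraction, 1 − (A + C)/G, which will not be redistributed. We will use A/(A + C) only where the sum matches G within the variation among replicate sections stained with the genus-wide probe.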